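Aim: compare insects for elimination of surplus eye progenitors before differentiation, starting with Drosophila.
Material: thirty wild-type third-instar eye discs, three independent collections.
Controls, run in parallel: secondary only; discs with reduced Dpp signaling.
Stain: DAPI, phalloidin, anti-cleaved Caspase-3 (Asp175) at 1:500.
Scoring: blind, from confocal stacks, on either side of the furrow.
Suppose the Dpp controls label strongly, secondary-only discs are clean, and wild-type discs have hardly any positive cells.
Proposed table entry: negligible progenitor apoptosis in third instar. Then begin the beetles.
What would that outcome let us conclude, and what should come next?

Strong labeling in the Dpp discs would show that the antibody penetrates and detects the death induced there, and clean secondary-only discs would exclude background from the secondary. Thirty discs from three collections, scored blind, make an unlucky sample unlikely. So I would believe that wild-type discs contain few labeled cells. My difficulty is in getting from few labeled cells to few dying ones.

This antibody was raised against the cleaved end of human caspase-3. In mammals, that epitope belongs to the main executioner enzyme, which explains its value as a general apoptosis marker. Flies use the related enzymes DrICE and Dcp-1, and staining relies on cross-reactivity with epitopes whose appearance depends largely on the initiator caspase Dronc. It therefore need not report every apoptotic route equally well. Reduced Dpp signaling provokes a strong stress response through that pathway, so the control could label brightly while normal elimination, involving weaker or different caspase activation, went undetected. I don't know that such death occurs here, but neither control excludes it, and it is exactly what the table would deny.

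The comparison makes this risk more costly. Beetle caspases have their own sequences, so differences in antibody recognition could look like evolutionary differences in progenitor elimination. More discs or more concentrated antibody would not resolve that. DAPI may reveal condensed nuclei, but small fragments are easy to miss in this crowded epithelium. TUNEL detects DNA fragmentation without depending on a conserved caspase epitope, so it addresses the actual gap.

For now, I would record only that little cleaved Caspase-3 immunoreactivity was detected. Before starting the beetles, run TUNEL on matched wild-type and Dpp discs, scored the same way. If the controls label and wild-type discs remain nearly empty ahead of the furrow, enter little detectable progenitor apoptosis at this stage and move on. If TUNEL reveals appreciable death there, drop the proposed entry and base the insect comparison on TUNEL counts.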